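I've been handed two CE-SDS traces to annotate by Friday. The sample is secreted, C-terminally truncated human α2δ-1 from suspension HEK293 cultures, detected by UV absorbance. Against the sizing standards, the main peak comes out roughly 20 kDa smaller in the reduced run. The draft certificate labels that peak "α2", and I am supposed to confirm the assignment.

I can't assign it from migration. This construct can run that much smaller in SDS after reduction while remaining mostly one chain, and a sieving capillary still measures mobility. I need to know whether the reduced species keeps its C-terminus and its mass. I'll blot both conditions with a δ antibody and compare their intact masses by MALDI-TOF. Cleavage would remove δ signal from the large species, along with about 11 kDa plus glycans. Retained signal and unchanged mass would mean mostly uncleaved protein. For now, the label becomes "main peak, reduced".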